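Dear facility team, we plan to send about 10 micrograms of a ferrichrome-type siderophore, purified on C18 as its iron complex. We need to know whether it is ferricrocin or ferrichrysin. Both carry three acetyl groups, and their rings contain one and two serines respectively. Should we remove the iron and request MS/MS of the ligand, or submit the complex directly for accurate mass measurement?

Thanks for checking. The form submitted can matter when close relatives give the same signals. In this family, siderophores with cis and trans anhydromevalonyl groups weigh the same and fragment similarly with iron bound, so we need their free ligands to tell them apart by MS/MS.

That problem requires a pair differing only in side-chain geometry. Acetyl groups have no carbon-carbon double bond, and your candidates differ in composition. Replacing glycine with serine adds 30.01 Da whether or not iron is present, so stripping the metal would cost material without improving the answer.

Please send the complex as it is. We will run positive electrospray and look for the protonated molecule near m/z 771.25 for ferricrocin or 801.26 for ferrichrysin.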